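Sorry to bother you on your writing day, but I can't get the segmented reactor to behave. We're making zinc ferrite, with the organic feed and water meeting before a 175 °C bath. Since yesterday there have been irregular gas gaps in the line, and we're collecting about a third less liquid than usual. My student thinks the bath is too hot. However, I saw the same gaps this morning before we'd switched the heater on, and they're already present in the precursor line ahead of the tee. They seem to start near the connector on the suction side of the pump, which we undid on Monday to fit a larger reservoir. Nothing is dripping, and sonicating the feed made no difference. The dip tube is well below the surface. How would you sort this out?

That connector is almost certainly drawing in air. A suction leak needn't drip, and the air displaces feed, explaining your missing volume. Gaps ahead of the tee with the heater off rule out the bath.

With the rig cold, cut the tube end square, fit a new ferrule and seat it fully. Reprime, then weigh a few minutes' delivery against the setpoint.

If gaps persist, bypass the connector with one unbroken tube. Also loosen the new reservoir's cap, since an unvented bottle pulls a vacuum, and check for a clogged inlet filter or pinched line. Raising the reservoir above the pump helps. If delivery stays low without bubbles, purge and clean the check valves.

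Keep the bath at 175 °C, and set aside material made since Monday, as its feed ratio was probably wrong.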